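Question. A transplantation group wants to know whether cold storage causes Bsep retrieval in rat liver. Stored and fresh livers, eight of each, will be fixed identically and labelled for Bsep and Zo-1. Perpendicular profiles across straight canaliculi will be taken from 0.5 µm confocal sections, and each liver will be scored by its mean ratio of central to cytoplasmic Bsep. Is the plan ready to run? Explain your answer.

Model answer. The plan assumes that a position in an image always represents the same structure. In a thin section of an irregular cavity, one position may be occupied in some cuts and vacant in others. Intensity then reports occupancy along with concentration, making changes in concentration harder to detect.

The canalicular center is occupied when the plane meets microvilli and vacant when it meets lumen. This probably explains why central ratios understate differences in retrieval. The group could wrongly decide that storage leaves Bsep in place.

The scoring should therefore change to a junction-to-cytoplasm ratio that excludes the center. An inside/total fraction is no solution, since it includes the same region. Profiles should be chosen on Zo-1 alone, with peaks 0.8–2.5 µm apart, heights within 15%, and a valley below 20% of the lower peak. Bsep is summed bilaterally in 0.5 µm windows on the peaks (M), the adjacent outer 0.5 µm (N), and a deeper 1 µm (F). Each liver is then scored by its mean M/(N + F), which falls with retrieval.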